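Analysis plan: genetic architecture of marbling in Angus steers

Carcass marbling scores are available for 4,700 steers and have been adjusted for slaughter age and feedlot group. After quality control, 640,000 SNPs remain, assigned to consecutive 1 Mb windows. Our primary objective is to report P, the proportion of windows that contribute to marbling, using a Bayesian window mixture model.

Markers exceed steers more than a hundredfold. At this ratio, a shared SNP-effect variance can drive P toward one even when chains agree, while separate window variances keep it near its initial value.

We will therefore estimate P on 50,000 evenly spaced markers, using a shared variance, a uniform prior and widely separated starts. The full-density analysis will retain the same windows and hold P at that posterior mean.

Because recovery is unproven for real traits, we will also analyse phenotypes simulated from these genotypes with known P. If recovery fails, we will thin further or present several assumed values.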